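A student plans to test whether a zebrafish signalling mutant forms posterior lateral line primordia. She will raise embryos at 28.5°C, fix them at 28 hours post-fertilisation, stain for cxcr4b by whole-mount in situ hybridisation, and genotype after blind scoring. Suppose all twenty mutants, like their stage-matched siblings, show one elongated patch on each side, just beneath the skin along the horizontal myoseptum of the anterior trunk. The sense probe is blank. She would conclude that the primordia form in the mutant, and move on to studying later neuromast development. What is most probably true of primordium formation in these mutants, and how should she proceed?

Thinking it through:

At 28 hours the posterior lateral line primordium should be migrating along the horizontal myoseptum of the trunk and expressing cxcr4b strongly, so these patches are in the right place at the right time. What I'd want to know is whether anything else could produce the same picture in a mutant.

Other cells express cxcr4b, including germ cells and some neurons. But germ cells lie deeper and more ventrally, near the yolk extension, and neither population would give a single elongated patch just under the skin at the myoseptum. Trapped stain is also a poor explanation. A blank sense probe doesn't prove antisense specificity on its own, but background would hardly reproduce this anatomy on both sides of twenty embryos.

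Could the comparison with siblings mislead her? Stage matching takes care of general delay, and genotyping after blind scoring takes care of expectation. The mutation might change cxcr4b levels or its distribution within the primordium, which would matter if she were interpreting a missing signal or measuring size. Here she only needs to recognise the structure. Maternal product from a heterozygous mother could also be supporting early development, but that would limit a claim that the gene is dispensable, and her claim is only that primordia form in these mutants.

That leaves the possibility that the primordia later stall or fail to organise and deposit neuromasts. Such defects are compatible with their having formed, and they are what her next experiments will examine.

The primordia almost certainly form in these mutants, and she should go on to later neuromast development as planned.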